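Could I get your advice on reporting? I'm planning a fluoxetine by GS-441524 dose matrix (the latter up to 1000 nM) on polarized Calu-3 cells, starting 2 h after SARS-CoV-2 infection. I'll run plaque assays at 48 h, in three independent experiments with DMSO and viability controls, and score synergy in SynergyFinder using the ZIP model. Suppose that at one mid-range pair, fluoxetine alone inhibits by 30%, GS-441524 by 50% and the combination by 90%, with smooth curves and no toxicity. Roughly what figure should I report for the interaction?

I'd report a ZIP delta of about +25 percentage points at that dose pair, and call it synergistic.

If the drugs act independently, fluoxetine leaves 70% of the virus yield and GS-441524 leaves half of that, so 35% remains and the expected inhibition is 65%. You see 90%, which is 25 points more. ZIP uses fitted dose-response curves, so the software's figure may differ a little, but with smooth curves it should land close. That is well beyond the customary threshold of about +10, and with viability intact, cell loss doesn't explain it.

Would a different reference model change the verdict? Bliss uses essentially the same expectation, so it also gives +25. Highest single agent compares 90% with 50%, giving +40. Loewe depends on the curve shapes: as a rough estimate, it expects about 59% inhibition if both Hill slopes are 1, and about 73% if both are 2. Both curves would have to be very steep, with slopes approaching 4, before dose additivity alone reached 90%, and that would be obvious in your single-drug fits. Model choice matters most when the excess is only a few points. Here it changes the size of the score while leaving the conclusion in place, so ZIP is a reasonable choice.

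In the write-up, give the two concentrations, the observed and expected inhibition, and the delta with its variation across the three experiments. Label it as the score for that pair, since SynergyFinder's overall score averages across the matrix and will probably be lower, particularly where either drug alone already approaches full inhibition. For readers who think in titres, the combination leaves 10% of the control yield where 35% was expected, which is about 3.5-fold less infectious virus than independence predicts.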